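A computer that recognises things by silhouette will accept anything with the right silhouette.

Microbiologists meet this when measuring biofilms, bacterial communities held together by a secreted matrix. After viruses burst some of the cells, even mutants that make no matrix can form large clumps, possibly pushed together by released polymers. Software scores these as biofilm, concealing the defect.

Materials scientists meet it when sizing pores in gels by the distance to the nearest wall. A droplet of gel stranded inside a pore is taken for a wall, and the pore reads too small. In both cases, something real is detected and then misnamed.

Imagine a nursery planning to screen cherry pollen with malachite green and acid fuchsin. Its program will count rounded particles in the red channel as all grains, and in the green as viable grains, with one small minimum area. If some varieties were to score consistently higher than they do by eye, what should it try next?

The counterpart of the clump or droplet would be a stained object that isn't a grain. Some grapevines have exactly that: little blobs on viable pollen, probably expelled cytoplasm, visible in green but not red. They raise the numerator alone. Cherry may do the same, making ordinary varieties look superior.

The nursery should search its raw images for blobs and measure any it finds. Biofilm clumps are excluded for being too large, but these would be excluded for being too small, and in one channel only. Set the green minimum just below the smallest true viable grain, leaving red low enough to retain aborted grains. If blobs are responsible, the gap with manual counts should close in each variety.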